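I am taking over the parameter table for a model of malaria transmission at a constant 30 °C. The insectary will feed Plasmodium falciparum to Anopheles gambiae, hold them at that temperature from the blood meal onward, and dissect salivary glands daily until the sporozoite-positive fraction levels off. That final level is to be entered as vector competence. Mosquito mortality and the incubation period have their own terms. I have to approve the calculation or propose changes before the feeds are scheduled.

The temperature makes me stop and check what competence is being measured from. For some laboratory material of these species, at least one pairing, oocysts are a poor guide above 28 °C. Nearly all oocyst-positive survivors become gland-positive in moderate warmth, but at a continuous 30 °C only about a seventh do. A model fed with midgut prevalence would then run roughly sevenfold too high.

Our input comes from glands, though. I can write gland prevalence on day t as O × C × F(t), with O the chance of oocyst infection, C the chance that such an infection converts to gland sporozoites, and F(t) the share of converters that have got there. At the plateau F(t) is essentially one, so the insectary will be measuring O × C directly. A mosquito whose oocysts come to nothing is already counted as a negative. Multiplying by one seventh would charge for the same loss twice.

The ordinary procedure will do, then.

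1. I will take the daily numbers of gland-positive and dissected mosquitoes, keeping all blood-fed survivors examined in the denominator.

2. I will fit a rising curve with a freely estimated upper level, using a binomial likelihood, and confirm that the last sampling days lie on its flat part.

3. I will enter that upper level as competence, with its confidence interval.

4. I will take the incubation period from the time at which the curve reaches half of its own plateau.

5. I will leave deaths to the mortality term, retaining the usual assumption that infected and uninfected mosquitoes survive alike.

Would midguts add anything? They would tell me how much of the shortfall lies in establishment and how much in conversion, but this model only uses the product. I am approving the calculation as written, with no extra dissections and no correction factor.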